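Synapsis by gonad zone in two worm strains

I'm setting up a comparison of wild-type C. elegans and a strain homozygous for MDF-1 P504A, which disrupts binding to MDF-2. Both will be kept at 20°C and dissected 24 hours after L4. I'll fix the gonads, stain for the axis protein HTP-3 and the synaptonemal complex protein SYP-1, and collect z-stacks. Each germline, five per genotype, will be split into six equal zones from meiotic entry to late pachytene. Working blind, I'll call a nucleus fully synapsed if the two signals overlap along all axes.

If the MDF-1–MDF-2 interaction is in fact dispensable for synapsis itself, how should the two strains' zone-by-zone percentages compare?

What I'm really scoring is whether any stretch of HTP-3 lacks SYP-1. That responds to synaptonemal complex assembly along the axes, and a single bare stretch makes a nucleus count as incomplete. It doesn't establish that the partners are homologous, but I don't need that for this comparison.

Could something else produce bare axes? The mutation is also present during the germline's mitotic divisions, so a weakened spindle checkpoint might send aneuploid nuclei into meiosis, where a partnerless chromosome would look like a synapsis defect. To lower a zone's score by ten percentage points, though, roughly one nucleus in ten would have to be affected. Unstressed worm germ cells segregate most chromosomes correctly without checkpoint intervention, and these are young adults at 20°C. I'd expect occasional abnormal nuclei at most, provided the stock is healthy and hasn't accumulated errors over many generations. If a deficit did appear, I'd check nuclear size and chromosome counts by FISH before calling it direct.

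I also wonder about using position as a clock. If mutant nuclei travelled at a different speed, or the meiotic region differed in length, the same zone could hold nuclei of different ages. That would matter mainly where the curve is steep, and it would take a sizeable fraction of a zone to shift it clearly. Matching ages and dividing each gonad proportionally from meiotic entry should keep this small, and nothing here suggests a large change in progression.

So, if the interaction is dispensable, I expect the two curves to overlap. Both should start low in zone 1, rise steeply through zones 2 and 3, and reach roughly 90 to 100 percent in mid-pachytene, perhaps dipping in the last zone as disassembly begins. I'd expect some scatter on the rising portion, but no consistent lag or lower plateau in P504A.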